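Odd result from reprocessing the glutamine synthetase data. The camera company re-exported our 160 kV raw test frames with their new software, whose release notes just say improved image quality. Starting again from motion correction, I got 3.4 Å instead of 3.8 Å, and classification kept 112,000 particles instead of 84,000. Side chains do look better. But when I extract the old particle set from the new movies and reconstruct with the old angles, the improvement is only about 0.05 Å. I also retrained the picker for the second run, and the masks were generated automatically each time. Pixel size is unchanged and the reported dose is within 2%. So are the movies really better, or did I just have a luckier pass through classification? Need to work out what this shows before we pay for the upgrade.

The movies may really be better. Cleaner images also align and classify better, and keeping the old particles and angles hides that benefit, so 0.05 Å doesn't rule it out. But the new picker and masks could also explain the gain.

Ask the company exactly what changed. At 160 kV some electrons light up many pixels, and a weak tail, probably backscatter, pulls the centroid away from the entry point. Using the brightest pixel for these events, or better, spreading each count evenly over its footprint, can improve high-resolution signal-to-noise. Simple filtering can make images look better without adding information.

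I would check these in order:

- Recalculate both FSCs with one soft mask and phase randomisation correction, then compare side chains at matched filtering and sharpening. This takes minutes and shows how much of the gap is real.
- Extract both particle sets from both movie versions, using identical motion correction and CTF settings. Refine all four combinations afresh from the same low-pass filtered reference. If 3.4 Å follows the new particles onto the old movies, the information was already there. If both sets improve on the new movies, the export is helping.
- If the gain follows the particles, run the same picks through classification on both versions with three random seeds each. An export that consistently yields a better subset still has value.

Particle number alone probably isn't enough. With a B factor of 150 Å², a third more particles takes you from 3.8 to only about 3.7 Å. For the purchase, plot inverse resolution squared against log particle number for matched subsets, which tells you how much microscope time the upgrade would save.

For your fixed-angle maps, calculate SNR = 2FSC/(1 − FSC) and plot the ratio of new to old. Better counting should lift it at high frequency. Beam stop edges and flat fields exported both ways let you compare DQE too, though edge estimates can be unstable.

I would pay for a repeatable gain on matched inputs, ideally confirmed on a second dataset under a trial licence. Otherwise, keep the retrained picker and the money.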